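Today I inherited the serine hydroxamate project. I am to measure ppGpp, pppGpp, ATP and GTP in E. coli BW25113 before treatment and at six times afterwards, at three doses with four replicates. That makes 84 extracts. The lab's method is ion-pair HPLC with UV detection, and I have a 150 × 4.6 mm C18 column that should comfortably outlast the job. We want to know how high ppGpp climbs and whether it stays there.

If I ran these straight through, I might report a decline in ppGpp that never happened. By injection 30–50, its peak can become a sharp spike overlapping a low hump, and integrating the spike alone misses an unknown fraction. The column's expected lifetime tells me nothing about this.

My priority is therefore removing the divalent metals that probably cause it, which solvent washing does poorly. Once I have verified pH 8 tolerance, I will stop after every twenty injections for 20 mL of 5% acetonitrile, then 25 mL of 50 mM EDTA at pH 8.0. Another 30 mL of 5% acetonitrile must follow at once so that EDTA cannot precipitate during the normal organic wash. Last comes ion-pair reagent, until retention holds still.

The metal explanation is inferred and the schedule is only a starting point. I will log a ppGpp standard's area, width and symmetry while the column is new and at every tenth injection, because ATP and GTP cannot vouch for it. Deformation means washing more often, and no improvement after EDTA means checking for damage.

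Will washing be enough? Untreated samples may show nothing, induced peaks may ride on a raised baseline, and pppGpp may never appear. I will pilot extracts spiked at plausible concentrations. Should those fail, ATP and GTP stay on C18 while the other two go onto a strong anion exchanger (5 µm, 150 × 4.6 mm). That needs isocratic 0.36 M ammonium phosphate, pH 3.4, plus 2.5% acetonitrile, at 1.5 mL/min and 252 nm. Peaks creep earlier there, so I would confirm them by spiking every 10–20 runs. Basal samples need around five OD600 units.

I will harvest by fast filtration into cold acetic acid, because pelleting drains ATP. Finally, I will spike frozen duplicates before extraction and divide each nucleotide's result by its own recovery, calculated as (spiked area − unspiked area) / pure standard area.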